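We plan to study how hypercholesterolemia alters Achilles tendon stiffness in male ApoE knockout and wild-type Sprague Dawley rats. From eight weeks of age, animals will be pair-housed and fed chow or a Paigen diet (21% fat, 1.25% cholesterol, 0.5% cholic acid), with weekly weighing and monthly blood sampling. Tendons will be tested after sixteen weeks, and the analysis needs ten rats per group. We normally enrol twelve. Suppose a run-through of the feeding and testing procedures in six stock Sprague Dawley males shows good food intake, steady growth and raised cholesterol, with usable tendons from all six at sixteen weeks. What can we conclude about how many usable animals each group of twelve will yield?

Six usable tendons from six rats is encouraging, and the tempting conclusion is that twelve per group will comfortably leave ten. The run-through shows that stock males will eat the diet and that your dissection and testing can work.

Ordinary losses don't look threatening. Monthly blood sampling is modest for rats this size, and established male pairs usually get along. Grip slippage could cost an occasional specimen, and six successes cannot exclude that, but this is what your two spares are for.

If a group nevertheless finished with five or six animals, it would most plausibly be the knockouts on the Paigen diet, a combination your run-through did not include. A wild-type rat can clear much of the extra lipid through ApoE-dependent uptake of remnant particles. The knockout has lost that route, while cholic acid increases cholesterol absorption and suppresses its conversion to bile acids. The same food could therefore produce far more extreme hyperlipidaemia, with liver and cardiovascular injury leading to deaths or humane endpoints, although results on how well knockouts survive such diets differ between labs.

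Sixteen weeks is long enough for that to be a serious possibility, and steady growth in normal rats offers little reassurance about it. Only three losses would put you below target. Even a loss rate of one in four would leave you short about three times in five. Simply enrolling more would not fully solve this, since the survivors might be the least affected animals, and illness or inactivity could itself alter tendon stiffness.

I would expect twelve to yield at least ten in both wild-type groups and the chow-fed knockouts, and I am reasonably confident of that. For Paigen-fed knockouts, your run-through supports no yield estimate, and I think a shortfall is a substantial risk, though I cannot put a number on it. Before fixing enrolment, run about six knockout males on this exact diet for the full sixteen weeks, with humane endpoints agreed in advance, and use the timing of any losses to settle whether that duration is workable.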